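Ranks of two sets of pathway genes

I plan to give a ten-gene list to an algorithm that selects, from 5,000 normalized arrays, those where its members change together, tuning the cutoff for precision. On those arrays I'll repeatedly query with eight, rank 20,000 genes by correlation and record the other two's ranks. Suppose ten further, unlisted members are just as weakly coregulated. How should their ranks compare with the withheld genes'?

The comparison depends on what each step does besides its intended job. Normalization can leave shared technical variation, but there is no reason for that to favour listed over unlisted members. Array selection is different. It finds conditions where the pathway is active, which benefits both sets, but it also finds arrays where the noise in those particular ten genes happens to agree. Tuning the cutoff for precision on the same genes reinforces that preference. Withholding two afterwards cannot undo it, because both have already helped to choose the arrays.

This would matter little if true coregulation were strong or nearly all arrays were retained. Here the signal is weak and there are 5,000 candidates. As a rough illustration, take ten independent genes and keep the 100 arrays with the most extreme average change in either direction. Selection alone produces pairwise correlations of about 0.4, and a correlation above 0.5 between one gene and the mean of eight others. An unrelated gene outside the list would scatter around zero with a standard deviation near 0.1. The actual algorithm will give different numbers, but the bias can readily lift a withheld gene to near the top of 20,000. Repeating the eight-and-two split merely reuses the same biased arrays.

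The withheld genes should therefore rank better, probably much better, than the ten equally coregulated unlisted members. The unlisted genes may beat chance through their real shared signal, and their ranks are the fair guide to discovery performance. To make the two sets comparable, each pair must be removed first, with array selection and cutoff tuning repeated using only the remaining eight. Running random ten-gene lists through the original procedure would show how much apparent recovery selection alone creates.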